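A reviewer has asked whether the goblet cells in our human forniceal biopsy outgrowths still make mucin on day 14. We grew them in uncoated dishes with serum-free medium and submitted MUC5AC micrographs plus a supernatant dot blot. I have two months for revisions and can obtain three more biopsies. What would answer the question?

Most people would stain more dishes and repeat the dot blot. Both could come back positive even with MUC5AC mRNA undetectable and full-length protein barely present, since leftover mucin may still be escaping.

Instead, split each biopsy between immediate epithelial isolation and outgrowths harvested after 7 and 14 days. Plot MUC5AC transcript and its high-molecular-weight Western smear against that donor's fresh values. Alongside, plot cellular and released mucin per microgram of cell protein, keeping collection times constant. Sustained levels support your claim. If transcript disappears while controls amplify, withdraw it.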